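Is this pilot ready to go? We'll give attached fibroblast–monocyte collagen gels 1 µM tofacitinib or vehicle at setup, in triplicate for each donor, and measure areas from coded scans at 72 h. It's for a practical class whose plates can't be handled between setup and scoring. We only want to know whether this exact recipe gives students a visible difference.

Biased outlining of the gels would be the standard objection, and coding the scans answers it. My eye went instead to the single treatment followed by days of waiting. Such designs can mislead when the failure of one schedule is taken to show that the target is irrelevant at every stage. In these gels, tofacitinib at setup leaves contraction intact, although addition at 24 h largely prevents it, for reasons still unknown. Someone asking whether JAK signaling matters could get the wrong answer.

You, though, are asking about the schedule itself. Your class can dose only at setup, and the pilot reproduces that. If the drug does nothing visible under those conditions, as I'd expect, then that is a true answer about the recipe. Success at an hour when nobody can touch the plates wouldn't change it.

Run it as written, compare paired donor means for drug and vehicle, and keep or drop the recipe on that result.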